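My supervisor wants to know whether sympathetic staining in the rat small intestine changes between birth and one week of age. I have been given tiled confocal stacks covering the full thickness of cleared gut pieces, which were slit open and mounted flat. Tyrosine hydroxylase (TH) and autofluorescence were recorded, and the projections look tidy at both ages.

Most people would average a central box in each stack. But outer muscle can peel off almost invisibly, removing the myenteric plexus, so I might confuse fragility with age. I will first render coded stacks as 3D surfaces, search for exposed submucosa, and keep only areas with complete myenteric and submucosal plexuses. With TH displayed, I will cut out bright bundles entering from outside, exclude mucosa, and divide summed TH by the remaining volume. Since these biases are unquantified, I will check untrimmed values too.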